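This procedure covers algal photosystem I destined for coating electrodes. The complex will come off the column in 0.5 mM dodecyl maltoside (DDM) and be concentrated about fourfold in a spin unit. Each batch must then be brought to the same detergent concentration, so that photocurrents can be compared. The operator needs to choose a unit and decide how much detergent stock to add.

Judging detergent carryover from the cutoff is customary, but it can be severalfold wrong because device and starting concentration both matter.

1. Use a 50 kDa polyethersulfone Vivaspin if it retains the complex. Protein-free 0.5 mM DDM passes it freely but roughly triples in a 50 kDa cellulose Amicon.
2. Spin buffer under matching conditions and assay DDM before and after, to estimate free detergent.
3. Assay one real concentrate, because the complex carries bound detergent, and protein or lipid may alter retention.
4. Top up from the measured level, so that batches reach the intended concentration.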